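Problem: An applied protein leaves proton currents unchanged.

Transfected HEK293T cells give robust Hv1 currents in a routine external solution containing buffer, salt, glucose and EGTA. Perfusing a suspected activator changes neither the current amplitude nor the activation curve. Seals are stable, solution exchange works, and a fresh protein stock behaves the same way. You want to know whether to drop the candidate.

Retest it in a bath without chelator or added divalent ions. External EGTA or EDTA itself shifts Hv1 activation by around −40 mV in these cells, enough to conceal even albumin's effect. At matched pH, record plain bath, protein alone, 1 mM EGTA alone and the combination. If the protein works only without EGTA, it may either remove inhibitory zinc or act directly on gating that EGTA has already saturated. Separate these possibilities with the weakly zinc-binding H140A mutant, S3–S4 loop mutants and a binding assay such as FRET.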